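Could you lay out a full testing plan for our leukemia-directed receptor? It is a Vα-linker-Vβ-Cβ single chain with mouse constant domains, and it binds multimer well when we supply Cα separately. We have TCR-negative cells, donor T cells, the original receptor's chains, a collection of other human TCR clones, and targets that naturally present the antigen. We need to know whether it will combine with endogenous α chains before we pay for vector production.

Build the decision around mispairing that survives competition. Simply adding α in TCR-negative cells overstates the problem, since no β captures that α and no Cα competes for your construct. Adding β can lower the signal severalfold.

1. Make a silenced version with a CDR3α point mutation. Confirm that, with Cα, it reaches the surface but loses multimer binding. Binding restored by intact parental α then demonstrates Vα replacement, which could create new specificities. The unsilenced version can bind just by borrowing Cα.

2. Choose the parental α and several unrelated human α chains. Avoid mouse or murinized versions, which exaggerate pairing with mouse Cβ. Pick a nonparental full-length β from another Vβ family.

3. Express each version alone (A), with Cα (B), with α (C), with α and β (D), and with α and Cα, with and without β (E).

4. Stain with multimer and for the construct's Vβ. CD3 cannot identify mispairing once αβ receptors form, nor can Vβ once Cα is supplied.

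5. Calculate (D − A)/(B − A) from Vβ fluorescence. Look for a low value, little restored binding under competition, and strong unsilenced binding in E. The index is unvalidated and has no cutoff, so compare differences with replicate variation. Never reject on C alone.

6. In donor T cells, compare the silenced version plus parental α against the silenced version plus Cα. Replacement can appear here even after a negative cell-line result.

7. Test those cells against titrated peptide and your naturally presenting targets. Saturating peptide is sensitive but greatly magnifies the effect.

8. If mispairing persists, try a disulfide between Vα and the linker's C-terminal end, then retest. It can curb replacement while preserving avidity, although Cα borrowing remains.

The supporting evidence is sparse. This plan does not establish clinical safety or cover CD3ζ fusions.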